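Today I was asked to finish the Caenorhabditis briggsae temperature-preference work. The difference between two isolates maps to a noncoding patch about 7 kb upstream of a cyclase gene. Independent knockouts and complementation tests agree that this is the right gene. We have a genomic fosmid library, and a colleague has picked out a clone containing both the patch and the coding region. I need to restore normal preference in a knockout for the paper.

My first injection should be overlapping fosmids reaching about 25–40 kb beyond each end of the cyclase, downstream included. The chosen clone covers where the isolates differ, but essential elements they share would never have appeared in our mapping. Co-injected clones can recombine and supply that wider territory.

I will run each clone alone alongside the mixture. If only the mixture restores preference, I will shorten each flank in turn. I am borrowing those distances from a single C. elegans locus, so trimming must tell me what briggsae actually requires.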